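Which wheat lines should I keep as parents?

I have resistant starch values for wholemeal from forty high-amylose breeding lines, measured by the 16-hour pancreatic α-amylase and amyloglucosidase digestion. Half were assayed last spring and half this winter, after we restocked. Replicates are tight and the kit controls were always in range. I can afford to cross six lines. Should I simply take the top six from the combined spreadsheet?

**Best answer:** First find out which α-amylase lot each set received. Changing that lot alone can double a wheat wholemeal reading, even at the same labelled activity, while kit controls and purified starch barely move. Your top six could mostly reflect when they were assayed. Centring each set on its mean is unsafe too, because flours shift by different proportions.

If the lots differ or are unknown, reassay retained grain with a single recorded lot. Mill it identically, compare lines side by side with at least three biological replicates, and report on a dry-weight basis. Put stored normal and high-amylose reference wholemeals beside the kit controls in every run.

Then repeat the contenders with a second lot, leaving the other reagents unchanged. This matters because a clear lead under one lot can nearly vanish under another, even side by side. Keep the two tables separate, favour lines that do well in both, and settle unresolved places on other traits.

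Evidence on this effect is limited, so your repeat is how you learn whether it affects your selection.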